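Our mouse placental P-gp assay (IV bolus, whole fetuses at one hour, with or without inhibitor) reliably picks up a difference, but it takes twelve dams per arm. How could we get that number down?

I'd first make sure inhibition is complete and your substrate responds strongly, since increasing the effect by 40% roughly halves the dams needed at the same variance.

1. If you use digoxin, pilot paclitaxel, checking protein binding in both arms. Narrow, poorly permeable substrates respond weakly, probably bypassing P-gp through gap junctions between the two syncytial layers.
2. Pilot a higher inhibitor dose, or tariquidar at about 10 to 15 mg/kg IV 30 minutes beforehand, using maternal brain uptake to confirm blockade.
3. Divide fetal concentration by each dam's plasma concentration to remove injection variability, and average the whole litter.
4. Time matings tightly and run both arms each day, analysing log ratios with day as a block.

Estimate the variance components from your existing data first, because extra fetuses help little if most variation is between dams. If your question allows a genetic comparison, Abcb1a/b heterozygous crosses give wild-type and null placentas within each dam, though maintaining the colony costs animals too.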